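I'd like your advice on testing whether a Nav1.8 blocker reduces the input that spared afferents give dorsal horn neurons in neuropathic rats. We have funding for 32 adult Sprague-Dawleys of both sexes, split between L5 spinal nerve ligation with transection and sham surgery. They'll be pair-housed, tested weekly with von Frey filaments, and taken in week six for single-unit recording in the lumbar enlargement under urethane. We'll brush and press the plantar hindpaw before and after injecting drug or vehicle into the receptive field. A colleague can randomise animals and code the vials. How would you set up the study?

Transection disconnects L5 from the paw on the day of surgery, but will that still be true when you record? Many of its sensory neurons survive with their central connections, and cut peripheral axons can grow a few millimetres a day. With roughly 100 mm to cover, sprouts that bypass the ligature could arrive within six weeks. I can't say how many would, but your stimuli and drug would reach them too, and you would count their input as spared.

I would therefore cut the ipsilateral L5 dorsal root during the recording laminectomy in every rat, including shams, and confirm the level at dissection. Let firing stabilise before taking baselines, since the cut also removes ongoing L5 drive and may alter dorsal horn excitability.

Have your colleague allocate eight rats, four of each sex, to each combination of surgery and coded treatment. Record one L4 unit per rat, and compare the change in evoked firing after drug with that after vehicle.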